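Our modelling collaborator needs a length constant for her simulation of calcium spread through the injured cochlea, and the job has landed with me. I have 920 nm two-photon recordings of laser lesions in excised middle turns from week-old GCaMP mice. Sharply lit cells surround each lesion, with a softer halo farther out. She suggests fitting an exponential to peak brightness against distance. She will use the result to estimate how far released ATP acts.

The halo will set the tail of that fit, and it is the part I trust least. Cochlear epithelium can brighten after damage even without an indicator. If I fit that light, her simulation may carry calcium much too far. Checking for a minute-long decay or adding PPADS won't settle it, because both kinds of signal pass those tests.

Before fitting, I'll ablate several indicator-negative littermates with matching age, turn, depth, power, gain and lesion size. The effect is intermittent and only thinly documented, so I can't borrow a correction factor.

For each genotype, I'll subtract a quiet region and plot ΔF = F − F₀ against distance, using the 30 seconds before the lesion for F₀. Ratios would overstate the dim controls. I'll also map expression by GFP staining and inspect single cells, because staggered real transients can blur into a smooth halo.

I'll fit only responses that follow expressing cells and clearly exceed the negative tissue at that distance. If the outer zone fails, I'll tell her that calcium spread there is unresolved.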